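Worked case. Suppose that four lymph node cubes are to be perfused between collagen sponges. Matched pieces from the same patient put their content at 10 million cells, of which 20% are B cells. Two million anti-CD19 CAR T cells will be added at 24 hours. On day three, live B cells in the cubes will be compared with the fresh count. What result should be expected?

An inadequate dose is the first thought, but 20% of 10 million is two million targets, giving the standard 1:1 ratio.

More important is that success is scored as absence from a continually flushed sample. Whenever targets can be carried off, removal is added to destruction in the final tally. Here the targets are B cells, which are likely to escape from sponge-mounted lymph node as immune cells do from tonsil, probably because they have few firm attachments. Viability also suffers in this mount. The count should therefore fall even if the CAR T cells do nothing, and the comparison with fresh tissue will exaggerate their potency.

The cubes should instead be embedded in 300 µL of 0.5% agarose at 40 °C, allowed to set, and perfused without sponges in 10 mL of medium. This improves retention and viability. One might predict from pore size that the gel would also exclude the effectors, but they do enter, whether through intact gel or through gaps.

With this mount, expect measurable B cell depletion 48 hours after dosing, but sparse infiltration: no more than a percent or two of cells in a section, and fewer for conventional products. Label the effectors with CFSE and confirm entry in sections from two cubes. Dissociate the other two, and judge killing against matched embedded tissue given two million untransduced T cells.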